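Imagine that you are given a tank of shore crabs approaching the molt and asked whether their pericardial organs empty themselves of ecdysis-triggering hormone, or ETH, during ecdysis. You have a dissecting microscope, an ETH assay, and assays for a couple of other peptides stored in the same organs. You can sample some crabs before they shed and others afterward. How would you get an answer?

Most of you would compare the two groups and run bursicon alongside. If ETH dropped and bursicon held, you would say the dissections were fine and the hormone had been released.

But think about where these peptides live. Bursicon is all over the organ, including the ventral trunks, which have little ETH. Most ETH boutons sit on the bars next to the branchiocardiac veins. Around the molt, you are trying to lift those out while the tissue is delicate and nearly invisible. Even in intermolt, an incomplete organ can give you only about a twentieth as much ETH, probably because those bits stayed behind.

So make your control earn its place. Take a few intermolt crabs, keep one organ whole, and separate the other into the regions by the veins and the rest. Do the pieces add up? Does the rest lose bursicon as it loses ETH? If bursicon stays, it cannot warn you.

Then examine every experimental organ before you grind it, and set aside the incomplete ones. Unless you can vouch for whole organs at both stages, tell me what you recovered and leave depletion out.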